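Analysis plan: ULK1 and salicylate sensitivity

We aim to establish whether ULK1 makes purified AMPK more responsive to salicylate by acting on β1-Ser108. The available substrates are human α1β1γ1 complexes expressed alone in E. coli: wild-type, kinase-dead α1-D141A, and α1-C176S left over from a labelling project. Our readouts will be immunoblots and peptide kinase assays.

The primary substrate will be C176S. Wild-type is a poor choice because it autophosphorylates Ser108 in bacteria, to a little over half occupancy. That phosphate stabilises the salicylate pocket, so much of the effect we seek would already be present. D141A avoids this background but cannot report activation. C176S should arrive without detectable pSer108 and remain activatable, with no phosphatase step.

Evidence for this is limited, so we will first blot untreated wild-type and C176S at equal total α1 and β1, alongside CaMKK2-treated wild-type as a positive control. We will proceed if both lack pThr172, only wild-type carries pSer108, and A-769662 plus AMP activates the mutant.

We will then incubate C176S and MgATP with or without ULK1, initially for 30 minutes, and verify that pSer108 appears without pThr172. The endpoint is activity with 10 mM salicylate divided by activity with vehicle, compared between the two incubations. Because ULK1 has other sites on AMPK, we will attribute a gain to Ser108 only if adding β1-S108A removes it.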